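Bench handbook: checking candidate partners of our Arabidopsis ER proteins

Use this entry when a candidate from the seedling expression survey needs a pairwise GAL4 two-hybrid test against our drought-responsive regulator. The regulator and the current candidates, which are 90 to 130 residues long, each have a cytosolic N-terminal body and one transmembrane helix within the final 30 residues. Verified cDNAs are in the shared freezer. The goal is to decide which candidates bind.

Test the full-length proteins first and foremost, with anchor deletions beside them. Soluble domains alone can miss a real partner entirely.

1. Clone through each native stop codon, behind both GAL4 domains. N-terminal fusion leaves the tail free to insert, and anchored proteins can still activate reporters selectively.
2. Make matching clones ending just before the helix. These reveal anchor dependence and provide a fallback.
3. Pair intact with intact, each deletion with its intact partner, and deletion with deletion. Swap bait and prey, since orientation can matter.
4. Plate on histidine selection and the stricter adenine selection to distinguish marginal growth from robust activation.
5. Include empty vectors and an unrelated tail-anchored ER protein. Growth with the latter warns of sticky helices.
6. Blot the deletions, because a missing protein mimics anchor dependence. Even true dependence may reflect localization.
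7. Confirm positives in plants by co-localization and reciprocal co-immunoprecipitation with N-terminal tags. Few families have been examined this way.
8. Send wholly negative pairs to split-ubiquitin, since blank plates do not exclude binding.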